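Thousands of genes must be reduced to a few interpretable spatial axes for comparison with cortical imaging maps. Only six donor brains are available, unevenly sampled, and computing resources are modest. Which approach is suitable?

I would use principal component analysis (PCA) on a donor-normalised region-by-gene matrix. It runs in seconds, gives readable gene loadings and keeps the axes independent of your imaging maps.

1. Assuming these are the Allen brains, process them with abagen, keeping left cortex for the PCA because only two donors have right hemisphere samples.
2. Normalise within each donor and average into about 34 to 180 parcels, first within and then across donors, so heavily sampled brains do not dominate. Keep parcels covered by at least three donors.
3. Retain the half of genes with the most consistent regional patterns across donors (differential stability), then standardise them and extract about three components.
4. Repeat the gene selection and PCA in separate sets of three donors, keeping axes that recur. Expect a robust sensorimotor-to-association axis and more fragile later ones.
5. Compare scores with imaging maps using spin tests or variogram-matched surrogates, because spatial smoothness makes ordinary p-values far too small.

If later PCA components are unstable, try diffusion map embedding, which can be more robust but requires correlating genes with the axes afterwards to interpret them.

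If you specifically want axes that encode physical position, use partial least squares to predict sample coordinates (|x|, y, z) from expression, holding out whole donors for validation. This also avoids parcellation during fitting. For this method, keep subcortex, brainstem and cerebellum, normalise across structures together, and select cortex only when mapping the scores. Contrasts between structures help define brain-wide axes that can explain cortical maps such as myelination better. The gain is not guaranteed, so compare with a cortex-only fit.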